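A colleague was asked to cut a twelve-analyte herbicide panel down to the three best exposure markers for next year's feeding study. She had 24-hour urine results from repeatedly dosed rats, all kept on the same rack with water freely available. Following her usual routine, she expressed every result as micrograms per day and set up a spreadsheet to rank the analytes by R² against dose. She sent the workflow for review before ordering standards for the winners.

The ranking should start from concentration, because the conversion to daily amounts could eliminate good markers. Multiplying by volume is meant to remove dilution, but shared housing and full-day collection probably removed much of that already. Differences in absorption, metabolism and assay recovery remain, and uncollected urine adds fresh error. Most of a mixed panel can fit worse afterward, particularly parent compounds and lipophilic metabolites. Polar metabolites may gain a few hundredths in R², and some lose too.

The evidence for this pattern is narrow, so she should check each analyte before shortlisting. First, she should see whether volume changes with dose, since that would alter the signal itself. Next, she should subtract dose-group means from log concentration and log volume and regress the concentration residuals on the volume residuals. Conversion reduces log-scale scatter only if the slope is below −0.5. She should then fit both measures in the same rats and bootstrap within dose groups, accepting amount only for a convincing R² gain. The three finalists should also rank doses correctly and separate neighboring groups.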